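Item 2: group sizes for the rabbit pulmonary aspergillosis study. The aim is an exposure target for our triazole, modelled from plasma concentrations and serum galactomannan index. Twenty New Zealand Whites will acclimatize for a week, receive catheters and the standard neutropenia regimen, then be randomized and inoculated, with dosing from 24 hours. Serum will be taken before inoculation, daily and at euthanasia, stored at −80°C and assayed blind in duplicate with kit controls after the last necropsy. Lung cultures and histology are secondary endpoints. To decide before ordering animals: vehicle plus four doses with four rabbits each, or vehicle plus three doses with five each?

Because the target will come from a model linking each rabbit's exposure to its galactomannan course, coverage of the exposure range matters more than the precision of any group mean. Four doses give sixteen treated animals and a better chance of bracketing the steep part of the curve. Three give fifteen and one extra control. Losing an animal hurts a group of four more, but daily and terminal samples preserve information from early deaths.

Both layouts assume that serum galactomannan comes from the lung infection, so I want to consider what else enters these rabbits. Plant-based feed, hay and bedding can carry cross-reacting polysaccharides and mould antigen. Cytotoxic treatment damages the gut lining as well as the marrow, which could let more of that material into blood. Some supportive antibiotics and gluconate-containing fluids have also been sources of assay reactivity. This is a risk rather than an expectation, but a high background would flatten the apparent drug response, and every group, including vehicle, is infected.

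Kit controls establish that the assay works, while blinding and duplicates address bias and pipetting error. None identifies antigen arriving from husbandry. The pre-inoculation samples would reveal it, but as scheduled they will be read only when all twenty animals are dead. Storage at −80°C is otherwise no concern. Steroids or other supportive drugs might alter triazole clearance, but measured plasma concentrations account for that. Cultures and histology could corroborate efficacy, although they couldn't replace a lost time course.

I would order twenty for vehicle plus four well-spaced doses with four rabbits each, and move one assay forward. Draw the pre-inoculation serum once the neutropenia regimen and supportive drugs are under way, and run an aliquot before giving any conidia, ideally starting with the first few animals. If indices are below the kit cutoff, proceed and batch everything else as planned. If they are raised, hold inoculation and further conditioning, test the feed, bedding and injectables, replace the reactive source, and resume once baselines are negative.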